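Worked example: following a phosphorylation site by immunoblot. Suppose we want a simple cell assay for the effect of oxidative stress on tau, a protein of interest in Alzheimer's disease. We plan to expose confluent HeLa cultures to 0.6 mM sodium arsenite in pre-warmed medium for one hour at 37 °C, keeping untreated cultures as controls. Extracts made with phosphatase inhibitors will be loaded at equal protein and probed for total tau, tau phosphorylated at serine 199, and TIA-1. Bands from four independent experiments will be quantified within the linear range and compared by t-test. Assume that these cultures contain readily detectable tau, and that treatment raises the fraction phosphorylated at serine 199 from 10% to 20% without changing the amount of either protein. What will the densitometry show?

One question is whether HeLa cells respond as other cells would, since their kinases, phosphatases and tau isoforms differ from those of neurons. That matters if you extend the result to Alzheimer's disease, but it cannot alter this blot, because you have specified both detectable tau and the change in these cultures.

A more direct concern is that arsenite drives TIA-1 into stress granules, so protein could be lost in a discarded pellet and appear to decrease. These granules are largely reversible assemblies that ordinary SDS-containing extraction dissolves, so substantial loss is unlikely. Your phosphatase inhibitors should likewise preserve the phosphorylation difference during extraction.

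You should see the phospho-serine 199 band roughly double in treated cultures, with total tau and TIA-1 essentially unchanged. The ratio of phospho-tau to total tau, normalised to the untreated control, will therefore be about 2. If phosphorylation slightly slows or broadens the tau band, integrate the whole band. The blot reports this fold change and will not give the absolute values of 10% and 20%, since the two antibodies have different signal yields. With ordinary blot variability, a doubling should be detectable across four experiments.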